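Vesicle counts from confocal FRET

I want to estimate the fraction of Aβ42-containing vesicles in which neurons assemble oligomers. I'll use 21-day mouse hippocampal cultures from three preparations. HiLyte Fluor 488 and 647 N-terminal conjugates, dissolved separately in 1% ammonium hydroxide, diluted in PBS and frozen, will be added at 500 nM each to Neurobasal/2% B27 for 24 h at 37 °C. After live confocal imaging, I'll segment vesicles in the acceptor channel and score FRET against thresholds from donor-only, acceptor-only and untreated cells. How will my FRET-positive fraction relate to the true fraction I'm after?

If my fraction proved wrong despite clean controls, I would first suspect mixed oligomers forming in the medium, which single-label controls cannot reveal. To dominate, they would have to supply much of the internalized peptide. Although 1 μM Aβ42 can aggregate in plain buffer, B27 supplies a large excess of albumin, which slows assembly. Acidic vesicles concentrate the peptide and favour assembly much more strongly. I therefore expect a minor contribution, which I could check with a brief pulse of medium preincubated for 24 hours versus fresh medium.

Could crowding alone produce FRET? That needs roughly millimolar acceptor in solution, thousands of times the supplied concentration, so it should affect at most the most heavily loaded vesicles.

I will also miss some oligomers. Single-colour assemblies give no FRET, although that removes only about half of randomly mixed dimers and few larger species. Since each vesicle holds many molecules, the main loss will be vesicles with too little oligomer to cross my threshold.

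I expect my FRET-positive fraction to be a reasonable, probably somewhat low, estimate of the true fraction among acceptor-visible vesicles, mainly reflecting assembly after uptake.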